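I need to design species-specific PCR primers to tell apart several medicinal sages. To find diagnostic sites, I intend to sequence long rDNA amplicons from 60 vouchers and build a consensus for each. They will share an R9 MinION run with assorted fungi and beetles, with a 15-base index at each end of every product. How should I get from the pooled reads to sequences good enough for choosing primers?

What stands out is that noisy reads from very different organisms will share a run, while your primers may depend on single bases. Generous index matching mixes such samples, even with well-spaced indexes. In Peperomia, allowing four edits instead of two takes mean consensus error from roughly 0.2% to 2%. A similar penalty in sages could give you false diagnostic sites.

Check that your indexes are at least ten apart, require both, and allow two edits in each. Filter by quality and expected length. Budget for 100 or more retained reads per voucher, with 30 as the floor.

Get independent sequences for a few vouchers. Demultiplex at two, three and four edits, comparing equal-depth consensus error and the proportion of reads in unused index pairs or wrong taxa. Move to three only if neither worsens. Then draw repeated subsets of different sizes from your best-covered reference vouchers to see where accuracy stops improving.

Resequence vouchers below that depth, and choose primer sites from the strictly assigned consensuses.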